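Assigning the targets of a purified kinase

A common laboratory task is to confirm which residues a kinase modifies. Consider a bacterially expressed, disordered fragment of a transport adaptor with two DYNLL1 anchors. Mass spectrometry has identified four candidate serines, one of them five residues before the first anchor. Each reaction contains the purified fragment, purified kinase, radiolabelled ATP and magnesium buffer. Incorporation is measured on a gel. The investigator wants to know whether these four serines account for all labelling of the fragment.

A hasty design that spared the serine near the anchor would leave a possible phosphate acceptor in place, and its signal could be mistaken for an undiscovered site.

There is reason to spare such a residue when a readout depends on DYNLL1 binding. The partner holds residues upstream of its anchor, so substitutions there can weaken binding, and defects in neighbouring motifs can accumulate. Those experiments call for protecting the entire bound segment and testing its sites separately. This reaction, however, contains no DYNLL1. Its binding cannot contribute to the signal, and ordinary alanine mapping is appropriate.

1. Prepare the wild-type fragment and a mutant with all four serines changed to alanine. To examine individual sites, also restore each serine singly in that mutant.
2. Purify the fragments in the same way. Confirm that they are intact, and match their concentrations.
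3. Incubate each with the same amounts of kinase and labelled ATP. Include one reaction without kinase and another without substrate, which reveals any labelled bands from the kinase preparation.
4. Sample at several times, including a long incubation to reveal slowly modified sites. Stop the reactions with SDS sample buffer.
5. Separate the products and measure radioactivity in the fragment band without saturating the detector. Subtract background and normalize to the amount of fragment loaded.
6. Divide each mutant's signal by the wild-type signal at the same time point.

If the four-site mutant falls to background, the candidates account for the detectable labelling under these conditions. Signal regained on restoring a serine supports that residue as an acceptor. If appreciable labelling persists in the four-site mutant, repeat its reaction with unlabelled ATP and look for further sites by mass spectrometry. These conclusions concern the purified reaction, and the role of the sites in cells is a separate question.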